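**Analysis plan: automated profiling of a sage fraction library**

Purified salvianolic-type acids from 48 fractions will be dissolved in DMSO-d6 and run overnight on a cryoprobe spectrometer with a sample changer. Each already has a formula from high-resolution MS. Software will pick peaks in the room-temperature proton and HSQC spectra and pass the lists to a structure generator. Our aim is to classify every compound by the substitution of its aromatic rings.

Structures generated straight from these lists could carry too many ring substituents. Even with a cryoprobe, an aromatic or oxymethine signal can be too broad to detect in an otherwise sharp spectrum, so each C–H count will be entered as a minimum.

Wherever assignments fall short of the formula, we will add a few microlitres of D2O, rerun the tube and recount by hand, including newly visible broad peaks. Samples still lacking signals will be queued for HSQC and HMBC at about 328 K. Only then will their rings be classified.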